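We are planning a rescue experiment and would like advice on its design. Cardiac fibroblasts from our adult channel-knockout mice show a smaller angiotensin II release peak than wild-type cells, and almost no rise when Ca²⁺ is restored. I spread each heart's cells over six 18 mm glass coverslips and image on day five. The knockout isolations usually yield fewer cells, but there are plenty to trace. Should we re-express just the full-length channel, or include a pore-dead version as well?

A pore-dead version is a useful control, but first establish that there is a channel defect to rescue. Dividing a smaller yield over the same area leaves your knockout cultures sparser. Within about five days on glass, sparse cardiac fibroblasts become myofibroblast-like, release less Ca²⁺ and can lose measurable entry. That alone could produce your traces. Diluting the wild type to match could simply remove its entry too, so make both groups dense.

1. Pre-plate each heart's non-myocyte fraction in a 25 cm² flask with 10% serum, and change the medium two hours later.
2. After 24 hours, trypsinize for about three minutes, wash, count and adjust both genotypes to 1,000 cells/µL.
3. Set 10 µL in the middle of each dry coverslip, no more than about 6 mm wide. This step matters most. Density is attached cells divided by wetted area, so 10,000 cells give about 500 cells/mm² in a 5 mm spot and only 40 across your whole coverslip. If cells are scarce, make fewer coverslips.
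4. Let them attach for 1–2 hours in a humidified incubator without drying, then gently top up with 1–2 mL.
5. Exchange serum for 0.01% bovine serum albumin at least a day before recording.
6. Count nuclei to confirm matched densities above about 300 cells/mm², and stain sister coverslips for α-smooth muscle actin (α-SMA).
7. At equal culture ages, image small regions inside central cells. Wild-type cells should give a brief peak with 100 nM angiotensin II in Ca²⁺-free solution, then a smaller, sustained rise in 2 mM Ca²⁺.

The density figure has thin support, so run a density series if controls fail. Also remember that α-SMA only correlates with weak signaling. If the deficit persists in equally dense, largely α-SMA-negative cultures, proceed with both constructs and an empty vector, rechecking density after delivery.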